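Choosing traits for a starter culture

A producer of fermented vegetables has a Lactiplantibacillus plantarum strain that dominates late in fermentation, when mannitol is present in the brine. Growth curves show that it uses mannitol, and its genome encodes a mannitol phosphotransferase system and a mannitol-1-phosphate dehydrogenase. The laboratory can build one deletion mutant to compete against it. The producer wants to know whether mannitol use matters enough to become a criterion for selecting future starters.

The decision depends chiefly on which gene is removed. The transporter is tempting, because its loss should prevent both feeding and the buildup of intermediates. However, phosphotransferase systems often share substrates, and this species has many. If another admits mannitol, the mutant goes on feeding and a valuable trait appears worthless.

Instead, list the steps of the pathway and ask what else in the genome could perform each. Make an in-frame deletion of the earliest enzyme after uptake that is specific to the pathway and has no likely replacement. The dehydrogenase gene mtlD is the natural candidate.

Such a block can make the sugar inhibitory, probably through accumulated sugar phosphate, which would overstate the trait's value. Neither bypass nor inhibition can be reliably predicted for an untested strain, so validate the mutant as follows.

1. Inoculate washed cells into defined medium with mannitol as the only growth-supporting carbon source. Include the parent and controls without added sugar, and follow growth for about three days.
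2. Record replicate curves for both strains in broth with and without mannitol. Divide the area under the curve with mannitol by that without. A mutant ratio clearly above one, especially with extra acidification, points to residual use. A ratio near one suggests a clean block, and a ratio clearly below one shows sensitivity.
3. For a sensitive mutant, test a dilution series to find a concentration that aids the parent without harming the mutant.
4. Verify that glucose growth is normal and that supplying mtlD restores mannitol use.
5. Compete the pair with and without mannitol, providing another carbon source. Divide the final mutant-to-parent ratio by the initial one. This index should be close to one without mannitol.

A low index at a harmless, realistic mannitol concentration supports screening for the trait. Where sensitivity remains, the index combines lost nutrition with inhibition and must be presented to the producer that way.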